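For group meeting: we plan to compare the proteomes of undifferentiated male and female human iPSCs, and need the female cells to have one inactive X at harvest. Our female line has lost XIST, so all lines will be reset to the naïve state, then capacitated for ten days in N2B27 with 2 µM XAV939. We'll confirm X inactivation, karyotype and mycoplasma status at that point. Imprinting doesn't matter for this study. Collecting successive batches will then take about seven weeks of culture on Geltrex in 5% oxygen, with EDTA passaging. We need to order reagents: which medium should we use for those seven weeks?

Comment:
Our natural choices are mTeSR1, mTeSR Plus or Essential 8, all of which maintain primed cells on Geltrex with EDTA passaging. Ten days of capacitation should leave the cells ready for any of them, so pluripotency doesn't settle it. The harder requirement is that an X confirmed inactive at the start must remain so seven weeks later, in a line that has already lost XIST once.

That makes the ingredients matter. The mTeSR1 formulation includes about 1 mM lithium chloride, and we should assume Plus is similar. Lithium inhibits GSK3, pushing Wnt signalling in the opposite direction from the XAV939 we use for capacitation, and GSK3 inhibition can favour loss of XIST. Over ten or so passages, we would risk recreating the erosion we had just repaired. Reactivated X-linked genes would then raise protein levels in the female samples and pass for sex differences, with later batches affected most. Our check after capacitation would come too early to see it. Essential 8 contains no added lithium.

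We could instead stay in N2B27 with XAV939, but that is a transition medium, and prolonged culture without added FGF and TGF-beta or activin invites differentiation, which would distort the proteomes in its own way. Low oxygen gives us no reason to change course, since it should be neutral or helpful for X stability. Essential 8 is less forgiving because it lacks albumin, but daily feeding and gentle clump passaging suit it, and less albumin carryover is welcome for mass spectrometry.

We'll order standard Essential 8 and use it for both male and female lines throughout collection. We're reasonably sure it is the better choice, although erosion can occur without lithium too. Our one addition will be to fix a sister well at each female harvest for RNA FISH, looking for a single XIST cloud and a single transcription site for a normally silenced X-linked gene before that batch goes into the comparison.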